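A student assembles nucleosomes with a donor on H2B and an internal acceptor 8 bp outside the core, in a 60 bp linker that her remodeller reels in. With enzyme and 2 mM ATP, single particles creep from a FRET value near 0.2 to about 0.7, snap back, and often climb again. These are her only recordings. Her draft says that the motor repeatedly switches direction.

**1. What else could explain the snaps, and how should she test it?**

The acceptor may hinder DNA entry into the core. Abrupt, repeated returns fit slipping after failed attempts. She should run native-gel sliding assays on her construct and matched unlabelled and exit-labelled versions, comparing band positions and product intensity divided by total nucleosome intensity. Evidence for this effect is narrow and varies between labs, so her own gel matters.

**2. Does the slow climb at least prove motor activity?**

It does not, because binding can yield around half the climb and reset equally often. She needs nucleosome-only, enzyme-only and enzyme-plus-non-hydrolysable-analogue recordings. Within one donor labelling class, with blinking and bleaching removed, only peak heights and reset frequencies beyond those controls count towards hydrolysis.

**3. What should she write if her construct slides poorly?**

She should say that DNA moves inward and that the dye may cause abortive attempts, without claiming bidirectionality or processivity. She can then measure productive steps with an exit-side acceptor, keeping the long entry linker.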